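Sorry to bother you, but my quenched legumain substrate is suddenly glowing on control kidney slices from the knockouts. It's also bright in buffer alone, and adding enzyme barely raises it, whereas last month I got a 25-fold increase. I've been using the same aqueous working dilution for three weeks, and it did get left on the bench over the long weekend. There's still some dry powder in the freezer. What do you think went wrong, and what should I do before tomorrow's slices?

Your working dilution has almost certainly degraded. Brightness in buffer alone, with little increase from enzyme, means the fluorophore is already separated from its quencher, probably through hydrolysis or microbial proteases over the warm weekend. That explains the glowing knockouts too, so there's no reason to doubt the mice.

Discard it and make fresh stock today. Let the powder reach room temperature before opening, dissolve it in anhydrous DMSO at 1 to 10 mM unless the datasheet says otherwise, and freeze single-use aliquots protected from light. Make fresh buffer as well, typically around pH 5.5 with newly added DTT, in case the old bottle is contaminated.

Then run a quick plate with buffer alone, fresh substrate with and without active legumain, and a little of the old dilution before it goes, using last month's concentrations and settings. A low baseline and something near your 25-fold rise mean you're ready. If the fresh substrate is also bright in clean buffer, the powder has gone off and needs replacing, so postpone or snap freeze the kidneys. If it stays dark with enzyme, check the enzyme's activation and the pH.

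Tomorrow, dilute just before use and run a wild-type slice, a knockout slice and a no-probe slice first, since kidney is quite autofluorescent. Repeat anything stained since the long weekend.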